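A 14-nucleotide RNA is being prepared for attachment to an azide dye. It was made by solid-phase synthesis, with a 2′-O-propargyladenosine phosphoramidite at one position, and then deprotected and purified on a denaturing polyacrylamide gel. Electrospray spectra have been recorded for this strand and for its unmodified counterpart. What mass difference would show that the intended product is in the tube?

A spectrum reports the atoms present at measurement, so the expected shift is the sum of the modification and any later chemistry.

For the first term, a propargyl group replaces one hydrogen. The net gain is three carbons and two hydrogens, or 3 × 12.000 + 2 × 1.008 = 38.02 Da.

The second term matters when the group sits on adenosine N3. Alkylation there makes C2 electrophilic, so water opens the six-membered ring, adding 18.01 Da, and deformylation then removes 27.99 Da. That is why an N3-propargyl RNA reads +38 Da when crude and +28 Da after a denaturing gel.

In this strand, the phosphoramidite placed the group on the ribose 2′ oxygen. The adenine is not alkylated, nothing activates C2, and the propargyl ether survives gel purification. The second term is therefore zero.

Deconvolute both spectra in the same way, subtract the unmodified mass from the modified mass, and expect +38.02 Da. If the difference agrees within the instrument's tolerance, proceed to the dye coupling.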